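Lineage recordings let biologists work out how fast a clone of cells grew. One shortcut builds a family tree by simple clustering, freezes its shape, and refits the dates. Growth can come out far too fast, possibly because misplaced cells force the divisions towards the beginning.

Now take a plant virus labelled in two colours, where cells showing both reveal how many genomes started replicating. The colours may be unequally represented, and nobody knows why. Assume an even split and you undercount the genomes. Both analyses treat a guess as settled, and the answer bends to accommodate it.

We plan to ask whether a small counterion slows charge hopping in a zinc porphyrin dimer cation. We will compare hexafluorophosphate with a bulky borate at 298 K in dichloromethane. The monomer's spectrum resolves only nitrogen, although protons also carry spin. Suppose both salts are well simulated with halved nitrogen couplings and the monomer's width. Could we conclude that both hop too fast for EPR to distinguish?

We too have settled something in advance, and our inference must accommodate it. Our tree, or even split, is the unchanged width, and our growth rate is the hopping speed. But hopping averages the hidden proton couplings. The resulting narrowing probably conceals broadening from finite exchange, so we could overstate both speeds and abandon a measurable comparison.

Those fits therefore prove neither the fast limit nor that protons are negligible, and a nitrogen-only exchange model may still fail. Unlike the colour share, our missing information calls for a separate measurement. Obtain the proton couplings by ENDOR and exchange the largest along with nitrogen. Refit each monomer salt's residual width with those protons included, fix it, and then fit and compare the two rates.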